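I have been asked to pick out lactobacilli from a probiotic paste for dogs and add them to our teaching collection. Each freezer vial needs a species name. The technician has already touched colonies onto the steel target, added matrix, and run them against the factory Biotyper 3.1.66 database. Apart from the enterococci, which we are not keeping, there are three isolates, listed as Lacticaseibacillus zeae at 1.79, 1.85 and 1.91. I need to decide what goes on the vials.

A species can have many reference spectra and still match a neighbor best. With this library, directly spotted probiotic L. rhamnosus often comes out as L. zeae between 1.7 and 2.0. That makes L. rhamnosus my leading candidate, however tempting the poorly represented L. casei looks.

I will start with an L. rhamnosus PCR that excludes both relatives, then confirm positives independently. The evidence is narrow and veterinary strains could behave differently, so the vials get only isolate numbers for now. If amplifiable DNA tests negative, I will try L. casei and L. paracasei assays next.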